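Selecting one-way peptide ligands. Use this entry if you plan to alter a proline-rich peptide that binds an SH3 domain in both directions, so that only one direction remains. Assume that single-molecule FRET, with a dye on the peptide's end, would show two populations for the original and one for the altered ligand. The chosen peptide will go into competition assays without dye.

Most people would first check that the labeled original keeps both peaks. In one dockerin–cohesin complex, that control passes even though the label suppresses a mutant's surviving orientation. This is unproven for SH3 ligands, so begin here.

1. Find a dye-independent readout, perhaps NMR, and verify that it detects both directions in the original, so that absence is meaningful.
2. Apply it to the altered peptide with and without dye, matching your competition buffer and incubation. This isolates the label's effect.
3. Select the peptide only if its dye-free form lacks the unwanted direction.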